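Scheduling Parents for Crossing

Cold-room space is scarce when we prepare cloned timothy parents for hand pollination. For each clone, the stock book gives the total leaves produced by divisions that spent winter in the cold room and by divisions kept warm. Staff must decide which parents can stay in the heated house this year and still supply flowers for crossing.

Most people would first exempt clones with matching leaf totals. However, timothy totals often match even when cold is essential for heading.

1. Compare heading in chilled and warm-kept divisions for about 100 days, counting failures, because crossing depends on timely flowers.
2. Sort tillers into vegetative, elongating and generative classes, since palpable nodes do not guarantee a head.
3. Test at 16 h and record that daylength. Northern clones flowering unchilled at 20 h may need cold at 16 h.
4. Exempt only clones heading just as quickly and completely unchilled, and keep their lighting as tested.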